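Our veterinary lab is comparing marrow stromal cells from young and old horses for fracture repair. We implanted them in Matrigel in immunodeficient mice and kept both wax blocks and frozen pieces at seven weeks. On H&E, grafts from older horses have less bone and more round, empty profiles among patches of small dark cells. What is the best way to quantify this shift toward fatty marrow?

First establish that it is fat. Grafts that build less bone may simply retain more Matrigel, which can leave similar empty profiles. Use perilipin on the wax sections and Oil Red O on the frozen pieces, with horse fat prepared the same way to prove that both work. Measure only perilipin-ringed profiles corroborated by lipid staining. Those failing both tests probably represent unresorbed gel. Also compare the dark patches with mouse marrow. Without megakaryocytes, blood-filled sinusoids and precursors of several lineages, they could just be a reaction to the implant.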